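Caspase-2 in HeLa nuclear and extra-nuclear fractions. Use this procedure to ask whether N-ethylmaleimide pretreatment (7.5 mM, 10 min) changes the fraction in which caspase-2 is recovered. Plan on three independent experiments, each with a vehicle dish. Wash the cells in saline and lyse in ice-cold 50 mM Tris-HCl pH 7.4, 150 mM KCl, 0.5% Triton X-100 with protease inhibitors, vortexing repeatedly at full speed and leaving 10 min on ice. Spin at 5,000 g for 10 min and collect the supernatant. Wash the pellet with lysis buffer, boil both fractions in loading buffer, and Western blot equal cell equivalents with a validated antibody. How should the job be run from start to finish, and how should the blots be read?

Our band reports where caspase-2 ends up after lysis, so we should ask what else could move it. Vortexing might spill chromatin, or intact cells might pellet. To mislead us, either would have to shift a sizeable share of material. That is unlikely, because 0.5% Triton lyses HeLa readily, while chromatin stays insoluble in 150 mM salt and pellets at this speed. Histone H3 and GAPDH will confirm this.

Soluble nuclear proteins can leak out during lysis, and N-ethylmaleimide might alter that leakage. This would limit claims about living cells, but it is a real answer to our question about recovery.

So we run the procedure as written. We treat matched dishes with fresh N-ethylmaleimide or vehicle in saline, wash, lyse identically, and keep an input sample and the pellet wash. We shear the boiled pellet so it loads evenly, and blot equal cell equivalents within the linear range. For each experiment, we divide full-length caspase-2 in the pellet by pellet plus supernatant, checking that recovery approximates the input. With no effect, the paired proportions will match. A consistent shift, with H3 in the pellet and GAPDH in the supernatant, means that pretreatment changes the fraction in which caspase-2 is recovered.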